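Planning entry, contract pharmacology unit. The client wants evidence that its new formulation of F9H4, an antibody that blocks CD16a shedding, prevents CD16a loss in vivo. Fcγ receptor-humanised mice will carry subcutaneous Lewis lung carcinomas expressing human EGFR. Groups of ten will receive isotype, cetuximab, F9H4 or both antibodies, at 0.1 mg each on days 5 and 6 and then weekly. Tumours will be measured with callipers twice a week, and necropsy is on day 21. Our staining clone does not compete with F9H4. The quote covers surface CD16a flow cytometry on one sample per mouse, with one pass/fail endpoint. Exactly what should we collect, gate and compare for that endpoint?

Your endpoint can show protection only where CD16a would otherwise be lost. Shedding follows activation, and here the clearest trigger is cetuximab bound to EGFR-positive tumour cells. Your quote, though, covers only surface staining on one sample. If tumour cells of the NK lineage stained weakly, could you tell failed blockade from receptor internalisation or reduced synthesis? You could not, and both are plausible amid persistent targets and suppressive cytokines. A single pass/fail endpoint needs a population whose loss is known to be reversible by blocking cleavage.

Finding that population was a matter of looking, since first principles would not predict it. In this model, blood NK cells usually lose CD16a with cetuximab and retain it with added F9H4. Blood monocytes offer no loss to prevent. Infiltrating NK cells and macrophages may move the opposite way, staining lower despite effective treatment, with no proven explanation. The evidence is narrow, so use your existing isotype group to confirm the fall in blood.

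Collect anticoagulated blood at day 21 necropsy. Gate live, single CD45+ CD3− NK1.1+ cells independently of CD16, and record the CD16a-positive percentage per mouse. Once cetuximab alone is shown to fall below isotype, pass the formulation if the combination significantly exceeds cetuximab alone. Tumour staining could wrongly reject it.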